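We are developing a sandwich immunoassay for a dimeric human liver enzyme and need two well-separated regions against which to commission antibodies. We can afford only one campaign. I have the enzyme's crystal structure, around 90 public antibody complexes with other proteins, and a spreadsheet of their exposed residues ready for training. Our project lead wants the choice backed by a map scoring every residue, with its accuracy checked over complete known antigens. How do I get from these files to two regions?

Your two regions depend on the map, and the map needs the buried residues that your spreadsheet omits. Go back to the full structures before counting anything. Amino acid log-odds, added up across a patch, work largely by telling surface-like composition from core-like composition. Training on exposed residues alone discards much of this signal, and supplying exposure later is an incomplete substitute.

First, divide the complexes into folds by antigen homology, keeping all tuning inside training folds. Call residues within 4 Å of an antibody epitope and all the rest background, whatever their accessibility. With pseudocounts and reduced weights for redundant sequences, obtain L(a) = log[p_epitope(a)/p_background(a)].

Next, build each biological assembly without antibodies, which means the dimer for your enzyme. At every position, add the L values within Cα radius k, weighting a residue at distance d by 1 − 0.8d/k. Try 4 to 28 Å, with about 22 Å a likely choice.

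Then calculate (1 − α) × sum + α × exposure and tune α. Start with the negated count of neighbours in the side-chain-facing half-sphere, and keep whichever exposure measure combines best. This refinement is worth only around 0.01 AUC.

Validate the sum, exposure and blend on identical folds, excluding an antigen's other known epitopes from its negatives. Average per-antigen AUCs within families and compare family by family. A table from your spreadsheet should replace the full one only if it does better there. Look at strong false positives for absent subunits, glycans or membrane, and check your enzyme for similar obstructions.

Finally, map the dimer and pick two accessible, high-scoring patches with room for both antibodies. Treat them as candidates and confirm pairing experimentally, because good all-residue accuracy partly reflects finding surfaces. For finer ranking among exposed residues only, neither background is established as better, so compare their surface-only AUCs.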